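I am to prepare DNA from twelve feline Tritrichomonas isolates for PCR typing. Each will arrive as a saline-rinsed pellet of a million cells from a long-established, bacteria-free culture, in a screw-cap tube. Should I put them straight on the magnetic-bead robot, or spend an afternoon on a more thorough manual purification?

Too little template is the obvious fear, but a million cells is ample. What catches my eye is a gut parasite going from a single cleanup into an enzyme reaction, where leftovers from its surroundings could mask it. Sheep nasal extracts can hinder PCR so badly that diluting them uncovers more mycoplasma carriers.

For that to happen, though, something inhibitory has to arrive with the target. In cat stool it does, which is why washing in 2:1 chloroform:methanol before bead extraction can save three to four cycles. These parasites left the stool behind many passages ago, and even their medium has been rinsed away. There is no fecal material to remove.

I will load the pellets directly, follow the kit's cultured-cell protocol, and use the normal amount of template.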